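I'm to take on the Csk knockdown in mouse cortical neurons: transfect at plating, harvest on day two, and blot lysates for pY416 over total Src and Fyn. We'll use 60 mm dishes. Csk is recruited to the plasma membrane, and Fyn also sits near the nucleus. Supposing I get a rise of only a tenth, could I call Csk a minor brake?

That tenth would be an average across compartments. A little change everywhere and a big change somewhere can give the same number. It reminds me of reward-search tasks, where a few people copying a hidden demonstration wholesale, failures included, make an entire group seem forgetful.

My responsive minority would be the surface kinase, probably masked by unaffected internal Fyn. I'd risk calling a strong local brake a weak general one.

In these neurons, losing Csk can raise activation by the membrane with little to show in lysate. So I'll label intact cells with sulfo-NHS-biotin (0.5 mg/mL, 30 minutes, 4°C), quench, and lyse in Triton. I must leave out SDS, because the kinases only ride along with labelled proteins. Then I'll compare streptavidin pull-down pY416 with input pY416 in every knockdown and scrambled pair.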